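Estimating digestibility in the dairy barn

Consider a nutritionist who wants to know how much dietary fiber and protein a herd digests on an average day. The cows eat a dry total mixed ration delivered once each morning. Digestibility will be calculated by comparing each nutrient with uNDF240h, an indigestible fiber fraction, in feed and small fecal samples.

The natural first choice is to collect while cows stand at the bunk after feeding. Yet fecal uNDF240h can follow a daily rhythm, of uncertain cause, and samples from hours 0–4 can give digestibilities below the daily mean. Replication at the same hour reduces scatter but leaves this bias.

A lone daily sample is best taken about eight hours after feeding, although that timing is provisional until checked against all-day pools in the herd. By default, collect at two-hour intervals for three days and analyze each cow's 24-hour composites.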